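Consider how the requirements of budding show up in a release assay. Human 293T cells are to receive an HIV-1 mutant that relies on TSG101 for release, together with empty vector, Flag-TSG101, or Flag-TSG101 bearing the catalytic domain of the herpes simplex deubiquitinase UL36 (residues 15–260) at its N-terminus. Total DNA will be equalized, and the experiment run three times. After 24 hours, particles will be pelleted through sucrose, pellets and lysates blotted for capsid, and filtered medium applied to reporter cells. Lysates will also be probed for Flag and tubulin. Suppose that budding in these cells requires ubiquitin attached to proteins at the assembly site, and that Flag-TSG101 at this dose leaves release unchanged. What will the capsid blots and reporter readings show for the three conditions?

I start with where the enzyme will go. Gag recruits TSG101 through the PTAP motif in p6, so the fusion should carry the UL36 domain to assembly sites, where it can strip ubiquitin from Gag and nearby ESCRT proteins. If budding needs that ubiquitin, particles should assemble but stall before scission.

Could endogenous TSG101 rescue release? It would have to keep the fusion out of most buds. But the transfected protein should be abundant, most cells receiving virus will receive both plasmids, and each bud offers many PTAP sites. A few recruited enzymes can also act on many neighbours, so I expect only some residual release.

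I also wonder whether the added domain could obstruct TSG101 simply through its bulk, since it sits beside the PTAP-binding UEV domain. To change my prediction, it would have to largely prevent recruitment. That seems unlikely, because TSG101 generally tolerates N-terminal fusions and joins ESCRT-I through its C-terminal region. A fusion that was recruited but worked poorly would still reduce release. A catalytically inactive fusion would help assign the mechanism, and I would expect it to behave much like Flag-TSG101.

So I expect empty vector and Flag-TSG101 to give similarly strong p24 bands in the pellets and similarly high reporter readings. The UL36 fusion should give much less pelleted p24 and a correspondingly low reporter signal. Its lysates should still contain plenty of Gag, possibly more than the controls, and probably with a higher ratio of p25 (CA-SP1) to p24, as is typical of a late budding defect. Tubulin should be even, and the Flag blot should show no specific band for vector, TSG101 at roughly 45–50 kDa, and the fusion at roughly 70–75 kDa.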